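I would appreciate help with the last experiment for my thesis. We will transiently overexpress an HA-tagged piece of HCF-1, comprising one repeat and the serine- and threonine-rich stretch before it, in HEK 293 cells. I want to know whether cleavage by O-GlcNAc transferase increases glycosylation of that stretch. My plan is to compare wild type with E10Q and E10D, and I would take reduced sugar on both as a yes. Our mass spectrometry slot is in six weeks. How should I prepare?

Change your main control before you order anything. Both E10Q and E10D lower upstream glycosylation, yet preventing cleavage in other ways leaves it nearly unchanged, so their agreement would give you a false yes. Cleavage-site mutants bind the enzyme more tightly in vitro, and in cells they probably keep it away from neighboring targets.

1. Map the tryptic peptides in your upstream stretch. If coverage is poor, engineer lysines into all constructs alike, and check that cleavage and overall glycosylation are unaffected.

2. Make a docking mutant your principal uncleavable construct. Convert threonines 17, 19, 21 and 22 of the repeat to alanine, and retain glutamate 10. This works because the upstream region can recruit the enzyme without the repeat's docking site.

3. Make a confirming construct with the entire recognition sequence removed, including those threonines.

4. Transfect both alongside wild type, adjusting the DNA until protein levels match. Use an HA blot to establish that neither yields a cleavage product. You can carry E10Q along for comparison.

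5. Immunoprecipitate the proteins and resolve them on a gel. Submit the wild-type precursor, its upstream cleavage product and each mutant as separate LC-MS/MS samples.

6. Follow the same upstream peptide throughout. Add up the signals of its unmodified and glycosylated forms, then divide each form's signal by that sum. Report any further peptides individually, since this behavior is best established for one.

7. If you also test enzyme binding, supply UDP-GlcNAc. The tighter binding is masked with UDP or with no donor.

Expect the docking mutant and deletion to resemble wild type. On that result, write that cleavage has little effect on the measured glycosylation in this overexpressed fragment, and treat a decrease confined to glutamate substitutions as an artifact of those mutations.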